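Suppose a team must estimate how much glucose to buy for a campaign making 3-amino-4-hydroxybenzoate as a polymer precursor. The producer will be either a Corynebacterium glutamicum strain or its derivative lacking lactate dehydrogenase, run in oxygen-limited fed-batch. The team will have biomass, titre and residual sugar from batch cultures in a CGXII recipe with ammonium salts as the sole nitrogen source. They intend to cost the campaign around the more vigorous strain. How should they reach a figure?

**1. Does vigour identify the right strain to cost?**

No. In urea-free CGXII, the deletion strain grows poorly yet makes more product. Urea improves its growth, for unknown reasons, so that it matches the parent early in fed-batch. Costing the vigorous strain would build the budget around the weaker producer.

**2. Which runs should supply the numbers?**

Grow both strains with and without urea, in replicate, at equal agitation, aeration and volume. Compare doses and measure titre as well as biomass, because urea's own effect on production is not established. If it improves growth without costing titre, run both strains in fed-batch with it.

**3. How much glucose should they order?**

Glucose required equals target product mass divided by fed-batch yield, in grams of product per gram of glucose. With urea, expect the mutant's yield to be about a third higher, meaning about a quarter less glucose. That expectation rests on one strain at small scale. They should choose on fed-batch titre and yield in the same medium, confirm at campaign scale, and order from their measured yield.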